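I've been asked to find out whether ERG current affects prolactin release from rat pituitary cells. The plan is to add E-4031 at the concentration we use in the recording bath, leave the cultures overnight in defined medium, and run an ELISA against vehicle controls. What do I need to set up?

I should patch with incubated drug before choosing the ELISA dose. A bath dose can fail in culture: WAY 123,398 at its saline dose loses much of its effect on hERG1 in HEK cells after a quarter of an hour in warm, serum-free Opti-MEM. Whether E-4031 and rat channels behave similarly isn't established, but if they do, I could miss a real effect on prolactin.

I'll take our usual concentration and a higher one, each fresh in saline, after 15 minutes in medium at 37°C, and after a night in medium with cells. I'll compare percentage block of rat ERG current under voltage clamp, using drug-free medium as the baseline for the medium samples.

If our concentration keeps its block, it stays. If it weakens, I'll titrate up to one that survives incubation and see whether prolactin follows block. Higher doses can hit EAG channels, so I'd add an ERG-negative, EAG-positive line tested up to the top dose, another blocker, cell counts and a second secreted product. I'll write "no effect" only with strong block confirmed.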